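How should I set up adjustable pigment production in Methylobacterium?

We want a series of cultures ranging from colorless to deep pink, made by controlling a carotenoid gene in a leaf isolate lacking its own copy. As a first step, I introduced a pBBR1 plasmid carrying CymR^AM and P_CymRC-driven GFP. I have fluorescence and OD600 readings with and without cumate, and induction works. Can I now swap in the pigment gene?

Best answer: First revert the repressor to serine 110 and alanine 171, leaving P_CymRC and the rest of the codon-optimized cassette intact. The evolved S110G and A171V substitutions weaken the off state and compress the useful dose range. A straight gene swap could therefore give you pink uninduced cultures and few intermediate shades.

The reverted cassette is the tightest starting choice on pBBR1 in E. coli and Burkholderia, but that ranking is not established for your isolate. Compare it with the evolved and canonical circuits on your backbone, and check whether the isolate degrades cumate.

Begin with solvent alone and a series from a few micromolar to about 200 µM, extending it until output plateaus. Divide blank-subtracted fluorescence by blank-subtracted OD600, and consider background, peak and graded range individually.

Follow with a western blot of uninduced cells. Then install the pigment gene and compare uninduced pigment with that of the mutant carrying an empty circuit. Even undetectable amounts of enzyme can make product. If color persists, try one chromosomal copy and measure again.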